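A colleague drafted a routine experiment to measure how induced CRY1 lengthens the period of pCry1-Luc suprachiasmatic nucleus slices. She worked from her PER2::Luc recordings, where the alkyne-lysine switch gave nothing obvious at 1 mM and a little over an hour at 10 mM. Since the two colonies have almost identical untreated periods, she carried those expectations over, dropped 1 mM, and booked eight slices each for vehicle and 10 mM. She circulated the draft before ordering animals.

The draft probably underestimates the response and discards a useful dose. Similar untreated periods do not show that two lines are equally sensitive to CRY1. I recommend five revisions.

First, consider what each reporter does to the clock. PER2::Luc replaces a binding partner of CRY1 with a fusion protein, while pCry1-Luc follows transcription and keeps PER2 native. The fusion line appears to respond less, so the prediction itself should rise. Wider error bars around the old value would still be centred too low.

Second, add a provisional 0.7–1 h to the old responses between 1 and 10 mM. She should expect about two hours at the top and close to an hour at the bottom. Doubling the old values would wrongly leave the bottom dose near zero.

Third, restore 1 mM and size the groups for a cautious effect there. For two comparisons with vehicle at 80% power, here 1 and 10 mM, each group needs about 19 × (SD/effect)² + 1 slices. Assuming 0.6 h for both the effect and the SD gives 20. She should refine these inputs by piloting both lines with a single virus batch, since the SD could be anywhere from about a third of an hour to an hour.

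Fourth, prepare for stronger damping. Amplitude may fall by about half at 10 mM, and some slices may have no measurable period. She should raise that group by a quarter to 25, add 5 mM as a descriptive intermediate, and report every exclusion.

Fifth, verify that lengthening holds over several cycles, disappears after washout, and shows in calcium recordings from the same slices. A fixed reporter lag would only move phase.

These expectations rest on little evidence, and other differences between the lines could contribute. Her pilot should have the final say.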